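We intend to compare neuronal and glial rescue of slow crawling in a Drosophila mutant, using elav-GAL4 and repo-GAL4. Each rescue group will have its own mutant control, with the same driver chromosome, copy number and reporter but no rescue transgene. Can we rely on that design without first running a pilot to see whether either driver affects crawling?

Yes, because each subtraction removes its own driver's contribution, whatever the size or cause.

Let M be the plain mutant's mean speed, d the change from one driver and its reporter, and r the gain from adding the transgene in that background. The control crawls at D = M + d, and the rescue group at R = M + d + r.

Subtracting M would leave d + r, where a harmful driver could cancel a real gain. Subtracting D leaves r alone. Go ahead, and report R − D with a confidence interval for each driver.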